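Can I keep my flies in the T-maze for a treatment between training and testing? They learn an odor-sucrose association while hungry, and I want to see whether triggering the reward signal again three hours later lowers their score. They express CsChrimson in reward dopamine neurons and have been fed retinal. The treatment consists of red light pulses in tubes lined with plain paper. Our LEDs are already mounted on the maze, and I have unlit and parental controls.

**Best answer:** Yes, use the maze. Location matters when you try to weaken the memory with actual sucrose. Then you need housing-style agar vials and no added odor, whether training took place in the maze or in vials, since maze exposure or a novel scent leaves the preference intact. You are activating reward dopamine neurons directly, and memory loss produced that way does not share the context requirement. Keep your LEDs where they are, handle all groups alike, and compare odor-choice scores with the controls you have listed.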